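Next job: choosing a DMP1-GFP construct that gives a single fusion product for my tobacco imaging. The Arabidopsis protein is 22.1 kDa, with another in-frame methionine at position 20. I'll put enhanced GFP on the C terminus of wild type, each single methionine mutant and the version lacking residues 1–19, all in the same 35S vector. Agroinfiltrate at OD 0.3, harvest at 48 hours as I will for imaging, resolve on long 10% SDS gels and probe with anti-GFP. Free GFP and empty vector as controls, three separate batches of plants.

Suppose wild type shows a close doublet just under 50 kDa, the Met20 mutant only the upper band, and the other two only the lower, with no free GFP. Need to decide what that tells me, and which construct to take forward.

Let's start with sizes. We have 22.1 kDa plus about 27 for GFP, giving 49, and losing nineteen residues takes off roughly 2. That fits our doublet.

Could the lower band be a cleavage product? Changing Met20 might destroy a cleavage site, but cleavage needs a precursor. Our Met1 mutant cannot make the full-length protein, yet still gives the lower band, matching the deletion. Initiation at Met20 explains all four lanes much more simply.

Could 35S overexpression create the second form? Ribosomes skip a first AUG mainly because of its sequence context, so extra transcript should raise both products together. The vector's leader could shift their ratio, which limits what we can say about Arabidopsis. But we are choosing a construct under our actual imaging conditions, so that doesn't affect the choice.

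We therefore read the doublet as two translation starts, at Met1 and Met20, most likely through leaky scanning. We take the Met20 mutant forward as the single full-length fusion, bearing in mind that it carries one substitution. If we also want to image the short isoform, which could localise differently, we use the 1–19 deletion.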